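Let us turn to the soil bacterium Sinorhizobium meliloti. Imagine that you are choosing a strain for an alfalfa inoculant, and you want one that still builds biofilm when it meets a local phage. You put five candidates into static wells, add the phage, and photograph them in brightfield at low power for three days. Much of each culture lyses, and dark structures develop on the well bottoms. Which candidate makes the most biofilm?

Most people would set a generous threshold and add up everything darker than the background, taking care to miss nothing. But a dark structure need not be held together by matrix. After lysis, even cells incapable of making matrix can end up in large aggregates, possibly pushed together by released polymers. Your poorest biofilm former could come out on top, and neither a blank nor an uninfected well would warn you.

So the step that matters most is biological. Alongside the candidates, grow a strain whose matrix synthesis genes are deleted, both with and without phage, for all three days. This bacterium makes more than one polysaccharide, so you may need several deletions, and knocking out a regulator is not enough. The evidence for these aggregates is narrow and comes from a different organism, so let those wells tell you whether you have them.

Now find your objects. Invert the picture, normalize its local contrast, smooth it with a Gaussian, threshold at one fixed value, and clean the mask with a median filter. Follow object sizes through time in the infected null and in a known matrix producer. If the null's aggregates are larger, draw an upper area boundary between the two groups, and hold every candidate to it. Add up the inverted intensity in what remains, and you have your biomass. Record the rejected material separately, because it is real behavior.

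Then challenge your settings on wells you set aside. Does the infected null give almost nothing? Do fused colonies and tiny true colonies survive? Does the winner stay the same when you nudge the boundary? Finally, confirm the order with a matrix stain or reporter, since your filter cannot vouch for itself.

Remember that size works only for discrete biofilms smaller than the aggregates. With a continuous film or overlapping sizes, label the matrix.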